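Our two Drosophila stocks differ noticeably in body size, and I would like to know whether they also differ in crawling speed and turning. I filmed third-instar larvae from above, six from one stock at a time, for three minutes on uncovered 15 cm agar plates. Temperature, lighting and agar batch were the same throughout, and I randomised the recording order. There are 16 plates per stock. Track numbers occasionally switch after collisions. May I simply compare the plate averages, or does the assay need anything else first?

You may compare the plate averages. With groups of different sizes, I would first ask whether a close lid restricts the larger animals more. That is a real risk for adult flies in shallow tracking chambers, where a ceiling lowered to prevent overlaps can change one group's movement more than the other's. Your larvae crawled on uncovered agar, so that mechanism cannot operate, and a pilot at different heights would have nothing to test.

Start by removing frames in which touching larvae merge into one object, using the same rule for both stocks. Calculate speed and turning rate along the remaining tracks, then reduce every plate to one mean for each measure. Switched numbers should have little influence because all six larvae belong to the same stock. A manual check of a few recordings will tell you whether that holds.

Next, compare the two sets of 16 means with Welch's t-test, and give the estimated differences and their confidence intervals. You can read them as differences between the stocks in crawling on agar.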